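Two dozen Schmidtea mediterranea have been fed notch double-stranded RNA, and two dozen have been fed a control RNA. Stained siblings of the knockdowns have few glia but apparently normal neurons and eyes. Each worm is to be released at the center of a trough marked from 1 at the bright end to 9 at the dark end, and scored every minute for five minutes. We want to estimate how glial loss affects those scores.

A glia-depleted worm's score depends on its recent activity, staying nearly normal at rest but potentially falling after prolonged stimulation. Write the rested group means as C and C − d. Comparing them yields only the small gap d. After 20 minutes of shaking under direct light, tolerable to controls, they become C − h and C − h − d − L, where h is shared handling and L is the hidden deficit. Retest immediately, and (knockdown after − before) − (control after − before) equals −L. Brief arousal may leave L near zero. Attributing L specifically to glia requires further evidence.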